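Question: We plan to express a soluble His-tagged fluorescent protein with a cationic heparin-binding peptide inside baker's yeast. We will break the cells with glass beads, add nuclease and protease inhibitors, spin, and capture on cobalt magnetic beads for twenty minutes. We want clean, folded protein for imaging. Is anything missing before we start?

Best answer: You are relying on one short stretch of the molecule being available in a crowded mixture. Whatever reaches such a site first can keep the intended partner off. In lipid-binding tests, precoating the membrane with blocking protein can wipe out real binding, possibly by covering the lipid heads.

Your tag could be similarly obstructed by yeast proteins or other copies of the fusion. You would recover little and might blame expression. Cationic fusions from E. coli often bind nickel poorly, although masking is unproven. For yeast and cobalt this is only a suspicion, which nuclease alone does not dismiss.

Pilot the treatment that helps in bacteria. Split the lysate before spinning, and mix half with 0.2% sarkosyl for 15–18 hours at room temperature. Include 0.2% in its elution buffer too. Blot the unbound, wash and eluted fractions from both halves, watching for clipping by yeast proteases. If treatment helps, intact fusion should shift into the eluate. Adopt it if that happens and the protein remains bright after dialysis.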